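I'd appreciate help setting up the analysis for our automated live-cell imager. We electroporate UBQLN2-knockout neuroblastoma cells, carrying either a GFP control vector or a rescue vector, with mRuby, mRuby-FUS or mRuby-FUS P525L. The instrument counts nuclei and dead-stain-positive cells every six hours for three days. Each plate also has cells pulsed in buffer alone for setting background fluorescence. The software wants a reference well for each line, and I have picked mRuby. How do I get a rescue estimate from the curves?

Change the reference to each line's buffer-pulsed wells for the first pass. With protein clearance compromised, your vector-carrying knockout might die from mRuby itself. The software would redraw that decline as a flat line at 100%, lifting the knockout's FUS curves and making rescue look small.

1. Export live fractions at every time point, including 48 hours. Use red cells in the plasmid wells and all cells in the buffer wells, then repeat without the red filter as a check. Watch for dead cells drifting out of view.

2. Compare the raw buffer curves, as the pulse could injure the lines differently.

3. Plot live fraction with plasmid divided by live fraction with buffer, matched for line and time, for all three plasmids.

4. Return to the mRuby reference only if its curve stays near one in both lines. How often it fails is poorly known.

5. Otherwise, report rescued minus knockout values on the buffer scale for every plasmid.

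Improved mRuby survival suggests that UBQLN2 relieves the general burden of expression. A claim about P525L needs a gap between mutant and normal FUS.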